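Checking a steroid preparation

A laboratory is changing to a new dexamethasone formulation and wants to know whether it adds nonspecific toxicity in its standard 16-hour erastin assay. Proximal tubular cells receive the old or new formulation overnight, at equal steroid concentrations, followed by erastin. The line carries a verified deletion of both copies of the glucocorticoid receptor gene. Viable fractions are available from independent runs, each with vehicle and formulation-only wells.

A single harvest can mislead when dexamethasone acts through its receptor to raise ferritin and restrict labile iron. That response may outweigh glutathione loss and turn early sensitization into later protection. These cells have no receptor, so that route is absent and the standard endpoint answers the question. Calculate the difference in viable fraction between formulations within each run, and report its mean and confidence interval. Check the formulation-only wells for toxicity without erastin, and state the conclusion for this line and exposure.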